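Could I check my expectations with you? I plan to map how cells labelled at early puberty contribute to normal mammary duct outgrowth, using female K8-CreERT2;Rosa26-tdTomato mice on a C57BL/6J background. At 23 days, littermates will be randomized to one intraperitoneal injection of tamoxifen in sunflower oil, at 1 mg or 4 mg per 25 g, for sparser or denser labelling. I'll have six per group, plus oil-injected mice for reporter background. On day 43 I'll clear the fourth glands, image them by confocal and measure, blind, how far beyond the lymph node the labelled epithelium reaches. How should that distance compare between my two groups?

I would expect the labelled epithelium to reach less far in the 4 mg group, and outgrowth may be held back in the 1 mg group too.

If tamoxifen only switched on the reporter, the distances should be similar. The higher dose would mark more luminal cells in the same ductal tree, and even fairly sparse labelling should leave some red cells near the front.

But can I treat tamoxifen as just a switch here? Pubertal duct elongation depends on oestrogen receptor alpha signalling, which tamoxifen and its metabolites interfere with. For that to be negligible, exposure would have to be low, brief or outside the growth period. Your doses are 40 and 160 mg/kg, both pharmacologically substantial, and you give them just as terminal end buds are forming. An oil injection also releases drug over days, with activity lasting longer at the higher dose. That could occupy a good part of your 20-day window, and day 43 is too early to count on catch-up, since normal ducts are still advancing then.

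So I expect suppressed end buds and a shorter tree at 4 mg, with some ducts perhaps barely passing the node, though I couldn't give a reliable figure in millimetres. Sparser labelling might slightly underestimate the front at 1 mg, but probably not enough to offset this. Randomization and blinding won't help, because the effect comes with the dose itself.

Your oil-injected mice can show how large the effect is. Counterstain all the epithelium, for example for keratin 8, and measure total duct extension and end bud number in all three groups, independently of tdTomato. For tracing normal development, pilot much lower doses, roughly 0.1 to 0.2 mg per 25 g, and use one whose outgrowth matches the oil controls. If you need dense labelling, switch to a doxycycline-inducible K8-rtTA;TetO-Cre system.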